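Strong effects look weak when averaged with things that behave differently. In nematodes kept at 25°C, diet mainly changes early deaths. Survival curves later converge or cross, so a standard test spanning the whole lifespan can miss a real benefit.

Likewise, people watching their hand and a rubber one being brushed can feel ownership of both, and touch on both. A wrong-sided dummy reduces ownership but apparently spares touch, so a combined rating understates the change. Both summaries swallow the part that matters.

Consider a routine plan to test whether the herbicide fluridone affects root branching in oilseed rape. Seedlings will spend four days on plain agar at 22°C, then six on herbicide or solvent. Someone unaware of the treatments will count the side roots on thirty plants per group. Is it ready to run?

The count lumps together root built before and after exposure, much as the survival test lumps ages and the rating lumps sensations, so any disagreement between them could make the herbicide seem inert.

In the related plant Arabidopsis, they do disagree. Fluridone produces more side roots on the older stretch, apparently through a pulse of the hormone auxin, and fewer on new growth. Totals can cancel, and new growth alone reveals only the loss. Rape may differ, so amend the plan to find out. Dot each plate at the root tip on transfer day, photograph daily, and compare counts and lengths with controls on each side of the dot, looking especially at days three and four.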